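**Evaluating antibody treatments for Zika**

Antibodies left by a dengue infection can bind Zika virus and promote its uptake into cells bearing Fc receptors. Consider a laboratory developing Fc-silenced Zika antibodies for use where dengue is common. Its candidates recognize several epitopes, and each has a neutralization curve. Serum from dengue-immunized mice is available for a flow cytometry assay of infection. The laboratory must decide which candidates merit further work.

The serum in such an assay is a competitor, and its origin can determine which candidates succeed. Because mouse and human repertoires differ, a mouse-only screen may discard useful antibodies. Neutralization curves omit the competitor altogether and can mislead across epitopes.

Use sera from several dengue-convalescent people, tested individually at their peak enhancing dilutions on K562 cells. Incubate virus with serum for 30–45 minutes, then for a similar time with candidate, diluted twofold from 2,000 ng/mL. Add cells and measure infection after 48 hours.

Relative infection equals the percentage infected with serum and candidate divided by the percentage infected with serum alone. Lower values indicate better suppression. Before rejecting a candidate, test protection in animals given the same human sera, ideally from two or more donors, with each dose piloted separately.

This reasoning comes from limited dengue evidence and lacks clinical validation. The provisional dengue threshold, below about 0.5 at 1,000 ng/mL, must be checked against protection before it is applied to Zika.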